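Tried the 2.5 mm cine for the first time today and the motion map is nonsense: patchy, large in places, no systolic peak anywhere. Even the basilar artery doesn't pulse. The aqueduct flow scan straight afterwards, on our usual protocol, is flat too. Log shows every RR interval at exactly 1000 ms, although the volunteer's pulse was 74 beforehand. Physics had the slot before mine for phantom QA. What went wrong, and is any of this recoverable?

The simulated ECG was almost certainly left on after phantom QA. Exactly 1000 ms is an artificial 60 bpm, so both scans were gated to a clock unrelated to the heartbeat, cancelling real pulsation and leaving ghosts that tracked as motion.

The reconstructed cines can't be re-sorted. Save the raw k-space and physiological logs now, before they're overwritten. If a real pulse trace was recorded, or the data allow self-gating, rebinning may work, though gaps are likely. Otherwise, rescan, and don't judge the 2.5 mm protocol on this. If you use phase-based optical flow, add a cine at 1.8 mm or finer to check amplitudes, since coarser voxels can inflate them even with correct gating.

Next time, switch off simulation, select the real trigger source and check that the displayed rate varies and matches the volunteer's pulse. Run the aqueduct scan first as a check, and tell physics, since anyone scanned after you may be affected.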